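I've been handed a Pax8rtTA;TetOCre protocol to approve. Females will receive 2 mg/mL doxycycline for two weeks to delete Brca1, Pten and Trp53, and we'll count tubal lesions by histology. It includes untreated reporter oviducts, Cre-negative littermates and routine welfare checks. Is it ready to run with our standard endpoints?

I notice that it relies on something staying off until asked. Leftover activity can matter whenever the response to it is strong, much as switched-off lights can disturb a sensitive MRI scan, probably through power supplies that remain live.

This driver does recombine in thymic epithelium without doxycycline, even with a clean oviduct. RB family inactivation makes those cells multiply until the thymus fatally impairs breathing. For that genotype I'd collect untreated thymus, since validation must follow the mutation's dangers as well as the promoter.

But overgrowth needs a mutation that drives it. Ours are Brca1, Pten and Trp53, a combination that doesn't produce thymic overgrowth with this very driver. I have no reason to shorten the experiment or change lines, and I'll approve it as written.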